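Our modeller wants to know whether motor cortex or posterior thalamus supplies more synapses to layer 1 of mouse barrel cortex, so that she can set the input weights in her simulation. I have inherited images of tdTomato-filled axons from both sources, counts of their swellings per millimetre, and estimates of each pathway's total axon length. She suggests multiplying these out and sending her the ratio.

Swellings in a filled axon mark extra volume, which need not coincide with synapses. Some contain only mitochondria or are hollow, and some synapses sit on smooth shaft. Her ratio survives only if the net error is equal in both pathways, which I cannot assume.

The non-synaptic share could be around a third or under a tenth, enough to reverse a close ranking. Findings differ between labs, and whether pathway or method is responsible is untested, so I need to check our own material.

For each pathway, I will match imaged axons to volume electron microscopy. Scoring the swellings gives p, the fraction that are synaptic. Searching the shafts too gives s, the fraction of presynaptic sites detected optically. I will multiply each swelling density by its own p / s before scaling by total length, carrying the uncertainty in both fractions and resampling animals.

Until then, she gets raw varicosity densities and a labelled sensitivity range, with p and s varied separately for each pathway. If the ratio spans one, she should simulate both rankings.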